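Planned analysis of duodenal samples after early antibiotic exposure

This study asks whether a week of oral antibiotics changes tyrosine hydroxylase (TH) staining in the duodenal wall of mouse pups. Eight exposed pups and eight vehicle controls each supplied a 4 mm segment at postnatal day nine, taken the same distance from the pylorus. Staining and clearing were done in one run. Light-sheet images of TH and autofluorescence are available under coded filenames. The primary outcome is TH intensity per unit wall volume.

**Eligible tissue.** Measurement is restricted to wall containing complete myenteric and submucosal plexuses. Ordinary inspection cannot establish this, because loss of the outer muscle and its plexus may be invisible grossly and barely visible in images, yet removes much of the innervation. Each segment will therefore first be surface-rendered in 3D from both channels and viewed from every direction for breaks in muscle cover. Ambiguous patches will be reviewed in slices. Stripped areas will be cut out and wholly damaged segments rejected. Low TH in intact layers remains eligible.

**Further trimming.** Incoming mesenteric bundles will be recognized by their trajectory in the TH channel and excised without an intensity threshold. Boundaries drawn on autofluorescence alone can enclose them and bias the outcome upward. Lumen and mucosa will be omitted to limit nonsympathetic signal.

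**Outcome.** Original TH intensity will be summed within the final mask and divided by its volume. Any claim about fiber density will also require fiber length.

**Sensitivity.** Because evidence for these exclusions is limited, we will repeat the comparison with no trimming and slightly altered trimming, and tabulate excluded fractions by group.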